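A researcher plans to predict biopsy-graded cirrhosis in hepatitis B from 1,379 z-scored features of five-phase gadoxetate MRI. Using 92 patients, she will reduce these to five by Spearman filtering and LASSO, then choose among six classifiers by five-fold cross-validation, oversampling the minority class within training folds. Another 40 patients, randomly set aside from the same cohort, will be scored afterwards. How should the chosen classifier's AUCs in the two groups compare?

The obvious expectation is that the two AUCs will be broadly similar, with the held-out value somewhat lower. The 40 patients are a random sample of the same cohort, so they share its imaging protocol, disease spectrum and biopsy grading.

What could undo this is selection on noise. With 1,379 features and 92 patients, some features will track cirrhosis by chance. Because the five are chosen using all 92 before cross-validation, every validation fold has already influenced the model, and picking the best of six classifiers adds a little more optimism. Oversampling within training folds avoids a separate leak but does not remove this one. If the images held little real information, an impressive cross-validated AUC could fall to about 0.5 in new patients.

That would require chance associations to outcompete the real ones, which is unlikely here. Cirrhosis reduces hepatocyte uptake of gadoxetate and changes liver shape and texture, so many features should carry substantial signal. Radiomic features are also highly correlated, within and across phases, making the number of independent chances to fit noise far smaller than 1,379. LASSO may choose rather arbitrarily among related features, but those substitutes carry much the same information. Keeping only five limits the model's flexibility, and six classifiers using the same inputs tend to make similar predictions.

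The comparison will itself be imprecise. With 40 patients, an AUC near 0.8 has a 95% interval of roughly ±0.15, depending on class balance, so the held-out result could even come out slightly higher.

The expectation of a modest drop therefore holds. As a rough estimate, she should anticipate a held-out AUC about 0.05–0.10 below the cross-validated one, with useful discrimination retained, and report the held-out value and its interval as her estimate of performance.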